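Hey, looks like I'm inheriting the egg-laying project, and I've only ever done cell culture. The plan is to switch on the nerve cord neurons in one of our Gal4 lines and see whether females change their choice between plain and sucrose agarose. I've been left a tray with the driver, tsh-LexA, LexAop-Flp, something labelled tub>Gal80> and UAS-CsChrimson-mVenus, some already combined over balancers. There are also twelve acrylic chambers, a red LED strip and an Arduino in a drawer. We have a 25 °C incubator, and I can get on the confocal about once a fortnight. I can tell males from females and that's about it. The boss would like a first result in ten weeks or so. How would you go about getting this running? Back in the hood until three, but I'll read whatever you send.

Start the crosses now, and get the assay working with wild-type females while they grow. Your stocks remove the Gal4 blocker, Gal80, where tsh is expressed, so light-activated CsChrimson appears mainly in your driver's nerve cord neurons.

- In week 1, have a fly colleague check the genotypes, draw the crosses and teach you virgin collection and balancer markers. Back up every stock. Allow two weeks per cross at 25 °C, and expect to need one or two.
- In weeks 2 to 4, give females males and wet yeast for four days, then test them singly overnight in darkness on 1% agarose, with and without 150 mM sucrose. They usually favour plain in small chambers. Have the Arduino pulse the LEDs through a MOSFET, and check for heating.
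- In weeks 5 to 8, feed dark-reared females 0.4 mM all-trans-retinal during those four days. Test about 30 per group with and without light, alongside illuminated no-retinal and no-driver controls. Mix groups within runs and alternate sides.
- Keep weeks 9 and 10 for a repeat.

Score each female as sucrose eggs minus plain eggs, divided by the total, requiring at least ten. Report everyone's totals too, since activation might simply stop laying. If so, use dimmer, intermittent light.

Book the confocal around week 5 to confirm mVenus is in the cord and check several brains for labelled cell bodies. Depending on the driver, this combination can leave a few. The light activates those too, so name any you find alongside the cord neurons when you report the result.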